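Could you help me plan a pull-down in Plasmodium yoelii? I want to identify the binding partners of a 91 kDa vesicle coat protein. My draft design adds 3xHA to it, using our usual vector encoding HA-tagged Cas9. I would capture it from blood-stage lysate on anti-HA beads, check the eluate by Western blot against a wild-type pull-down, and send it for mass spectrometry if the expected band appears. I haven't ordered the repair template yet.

Change the tag before you order. With your present design, the beads and the blotting antibody would recognise Cas9 as well as your bait.

In P. falciparum edited with pDC2-type plasmids, Cas9-3xHA expression can continue once selection is over, giving bands of approximately 168 and 95 kDa. Where the smaller one would run with your vector and species is not established, but anything similar could be taken for your coat protein. Wild type contains no Cas9, so that comparison would make the wrong band look convincing.

Start by reading the vector map and listing every epitope on Cas9. Then choose one it lacks, such as V5 if the map shows only HA, and use that for both capture and detection. If you are committed to anti-HA beads, switch to untagged Cas9 instead. Either change makes wild type an adequate control and saves you from maintaining an extra line with Cas9 as its only HA-tagged protein.

Process the redesigned line and wild type in parallel, and submit both eluates once the bait band appears in the tagged sample alone.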